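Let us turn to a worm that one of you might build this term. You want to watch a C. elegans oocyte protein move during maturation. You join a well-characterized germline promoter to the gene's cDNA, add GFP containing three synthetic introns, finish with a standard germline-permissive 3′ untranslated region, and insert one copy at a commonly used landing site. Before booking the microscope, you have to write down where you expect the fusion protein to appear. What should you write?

Write "germline, including oocytes." You would widen that prediction if the construct kept the gene's native introns. Those can carry enhancers, and their GATA-factor sites may explain why some germline transgenes are also expressed in the intestine. But look at what went into this one. The coding region is cDNA, and the only introns are synthetic, so that concern does not apply. Take the promoter's pattern, narrow it by any known translational control, and go ahead. Confirm it with your routine look at whole animals beside untagged controls, since any construct can misbehave for other reasons.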